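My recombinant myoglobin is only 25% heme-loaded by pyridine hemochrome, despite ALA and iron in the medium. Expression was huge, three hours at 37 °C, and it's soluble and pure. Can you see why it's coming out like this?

Most likely you made globin faster than the cells could make heme. Three hours of strong expression at 37 °C can outrun the pathway even with ALA and iron, because later steps become limiting. Apomyoglobin can fold well enough to stay soluble and purify alongside the holoprotein, so the prep still looks excellent.

I'd reconstitute what you have, since myoglobin takes up heme readily. Dissolve hemin fresh in a little 0.1 M NaOH, dilute it, and add about 1.2 equivalents per apoprotein slowly to the cold, stirred protein, well buffered at pH 7 to 8. Leave it for an hour or so in the dark, spin, and remove the excess by gel filtration or ion exchange, because dialysis clears hemin poorly. You should get metmyoglobin with a sharp Soret band near 409 nm and, for wild type, a Soret-to-280 ratio around 5. A shoulder near 380 nm suggests leftover hemin.

Titrate a small aliquot first, as this also tests the diagnosis. If the protein really is 25% loaded, the Soret band should grow roughly fourfold before the response flattens. If it barely grows and the ratio is already high, the loading estimate is wrong. In that case, repeat the hemochrome with fresh dithionite, since incomplete reduction reads low, and recheck the protein concentration. Heme loss during purification is less likely, unless you used an acidic step or have a heme pocket mutant. If so, stay near neutral pH and reconstitute last.

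For the next culture, add 0.5 to 1 mM ALA and about 100 µM iron half an hour before induction, then induce gently, with around 0.1 mM IPTG, overnight at 20 to 25 °C. The pellet should be distinctly red or reddish brown. If you prefer the quick, high-yield protocol, keep it and add hemin to the lysate, so that your usual purification removes the excess.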